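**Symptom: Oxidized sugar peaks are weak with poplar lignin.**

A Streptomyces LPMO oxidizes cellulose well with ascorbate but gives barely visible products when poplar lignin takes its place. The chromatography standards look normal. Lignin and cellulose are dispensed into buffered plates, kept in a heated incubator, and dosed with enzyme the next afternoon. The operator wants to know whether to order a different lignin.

**Remedy:** Rebuild the plate from dry, unwashed lignin, adding cellulose, buffer and enzyme in the same session. When lignin is the only reductant, prolonged warmth with cellulose beforehand can weaken the signal without any liquid being lost. Replacing the lignin would leave that problem in place. Some shortfall against ascorbate is normal.

**Confirmation:** This cause is not firmly established, and experience differs among labs. Compare replicate fresh and day-old wells after identical times with enzyme. Allow advance preparation only if it yields about as much oxidized sugar, or more, after blank subtraction.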